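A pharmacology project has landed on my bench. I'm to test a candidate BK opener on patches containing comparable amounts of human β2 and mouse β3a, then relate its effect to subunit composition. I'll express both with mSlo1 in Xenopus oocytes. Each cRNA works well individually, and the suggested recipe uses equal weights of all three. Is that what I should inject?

My currents will come from whichever subunits win the shared β sites, and in oocytes β2 beats β3a about sixfold per unit of cRNA. With equal weights, I'd mostly be testing the opener on β2.

I'll keep α and β2 equal and add 4-, 8-, 12- and 24-fold β3a, using identical stocks and one oocyte batch. That only offsets the imbalance, so I'll fit trypsin removal of inactivation across all mixes with one β2 advantage, s. Drug responses will be plotted against the resulting β2 fraction, (s × β2 dose)/(s × β2 dose + β3a dose).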